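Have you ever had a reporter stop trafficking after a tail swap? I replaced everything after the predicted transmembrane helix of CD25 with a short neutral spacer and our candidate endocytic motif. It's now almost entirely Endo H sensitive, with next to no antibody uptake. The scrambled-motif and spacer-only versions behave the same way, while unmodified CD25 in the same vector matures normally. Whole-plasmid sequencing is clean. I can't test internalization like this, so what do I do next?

This is a recognized problem with tail swaps, and my best bet is that you removed the basic residues just after CD25's helix. They help anchor it correctly in the membrane, and losing them can cause ER retention. The spacer-only failure points to the shared junction and away from your motif.

1. Restore the native basic stretch, then add your spacer and motif. CD25's tail is only about a dozen residues, so I'd also append the motif to intact CD25, a standard Tac reporter design.
2. Test these alongside their motif-free versions, with unmodified CD25 as the benchmark. Look for surface staining on ice and an Endo H resistant band at 24 to 48 hours.
3. If only the intact-tail design works, use it, since the predicted boundary may have clipped the anchor. If both fail, change the spacer, making sure it is hydrophilic.

Keep a tyrosine-based motif at least seven or so residues from the membrane so AP-2 can reach it. Avoid leaving lysines at the third and fourth or fifth positions from the C terminus, which can create an ER retrieval signal.

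Once maturation returns, bind antibody on ice, warm to 37°C for 2 to 15 minutes, and acid strip. Normalize uptake to initial surface binding, because a working motif will itself lower surface levels.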